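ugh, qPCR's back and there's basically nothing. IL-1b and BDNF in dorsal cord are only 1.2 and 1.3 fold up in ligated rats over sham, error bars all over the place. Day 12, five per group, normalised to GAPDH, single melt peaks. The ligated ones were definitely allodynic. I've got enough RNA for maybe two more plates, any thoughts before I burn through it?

Hold off on a straight repeat, because my best bet is that the signal was diluted at dissection. The changes concentrate in the ipsilateral dorsal horn around the injured segments, so taking both sides or a long piece of cord could easily leave 1.2 fold. Timing may contribute too, as both transcripts often rise more in the first week. BDNF is also a weak test in cord, since much of the extra protein arrives from sensory neurons whose mRNA is in the DRG.

Look at the raw Cts first, which costs nothing. Replicates more than about 0.3 to 0.5 cycles apart suggest pipetting error or scarce template, and IL-1b is often in the noisy low 30s, where more cDNA helps. If GAPDH varies by over a cycle at equal input or shifts between groups, suspect normalisation or RNA quality. Tight replicates with scatter between rats point to dissection or biology.

I'd spend plate one on Iba1 and CD11b as positive controls, plus Hprt1 and Ppia as additional references. Ten samples in duplicate across four genes take 80 wells, leaving room for no-template and no-RT controls. Make all the cDNA in one batch. A fivefold to tenfold dilution is usually fine for these genes and may stretch you beyond two plates.

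If the microglial markers are clearly up, around twofold or more, you have the right tissue. Use plate two for IL-1b and BDNF in triplicate with more template, normalise to the geometric mean of the stable references, and run the statistics on delta Ct. If they stay flat, there's probably no large change over sham at day 12, though five per group can't exclude a modest one.

If the markers are flat too, save the remaining RNA. Next time, take just the ipsilateral L4 to L5 dorsal quadrant from eight per group at days 3 to 7, plus the DRGs. Find the segments by tracing the roots, because they lie around vertebrae T13 to L1.

If your shams had the transverse process removed, collect naive tissue next time too. Such shams can remain hyperalgesic around two weeks despite normal thresholds, which might shrink your fold changes. That masking is unproven and sham hyperalgesia varies between labs, so check yours. Grade response intensity to filaments well above threshold before and after surgery, and compare the change in area under that curve between shams and naives.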